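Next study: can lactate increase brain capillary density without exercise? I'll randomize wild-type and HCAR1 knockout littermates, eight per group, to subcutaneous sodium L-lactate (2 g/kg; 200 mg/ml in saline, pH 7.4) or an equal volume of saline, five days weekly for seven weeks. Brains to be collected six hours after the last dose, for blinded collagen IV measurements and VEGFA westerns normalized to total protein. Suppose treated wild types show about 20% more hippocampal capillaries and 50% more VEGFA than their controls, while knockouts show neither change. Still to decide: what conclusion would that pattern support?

Let's draw the four groups and ask what differs between them. Lactate versus saline gives us the effect of treatment, and repeating that comparison in knockout littermates tells us whether it needs HCAR1. An alternative explanation has to account for both the rise in wild types and its absence in knockouts.

First we have the injection itself. The solution is about 1.8 M sodium lactate, delivering roughly 18 mmol/kg of sodium, so it is strongly hypertonic and becomes an alkali load as lactate is metabolized. Saline matches neither property. But knockouts receive the same salt, alkali and fuel, so if those were sufficient we should see their capillaries increase too. A sodium-matched control would tighten the design, though it is unlikely to overturn the reading.

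Next we might wonder about anxiety, since lactate infusion can provoke panic in susceptible people. For that to explain our pattern, the mice would need a substantial, repeated stress response that occurred only with HCAR1 present and that built hippocampal vessels. Handling and injection discomfort are shared across genotypes, and chronic stress generally tends to suppress hippocampal VEGF and vascular growth. We can reasonably set that aside.

Finally, sampling six hours after dosing means the VEGFA increase could partly reflect the last injection. That limits what we say about sustained VEGFA, but a 20% gain in capillaries is very unlikely to arise in six hours.

Provided the genotype-by-treatment interaction holds, we can conclude that repeated lactate administration is sufficient to increase hippocampal capillary density without exercise training, and that the effect requires HCAR1. The accompanying VEGFA rise makes it a plausible mediator. We would need VEGFA blockade to establish that role, and a tissue-specific knockout to locate where the receptor acts.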